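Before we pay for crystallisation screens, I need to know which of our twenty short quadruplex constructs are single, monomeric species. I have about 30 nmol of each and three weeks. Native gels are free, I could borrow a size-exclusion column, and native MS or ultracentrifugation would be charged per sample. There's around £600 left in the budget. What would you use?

I'd run all twenty on native gels, put the best eight or so through size exclusion, and spend the money on native MS for the finalists.

- In week one, anneal about 2 nmol of each in 10 µL of your intended potassium buffer, since dilute samples can hide multimers. Run a little on a cold 15 to 20% gel with 20 mM KCl in gel and buffer, and set aside smears and multiple bands. Keep sharp single bands even if they're somewhat slow, since loop arrangement alone may put a two-tetrad monomer just behind its unfolded strand, alongside dimers.
- In week two, inject 1 to 2 nmol of each survivor onto a Superdex 75 or similar in buffer with 100 mM KCl. Look for one symmetrical peak, using known monomeric and dimeric quadruplexes as references, because protein standards mislead.
- In week three, send the best three to five for MS to count strands. Get a quote and book now. It usually uses ammonium acetate, which can change the fold, so ask about trimethylammonium acetate with up to 1 mM KCl.

Ultracentrifugation is better if the methods disagree or you need the answer in your exact buffer, but the budget may cover only a few samples.

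A monomer can still have several folds, so get a 1D imino NMR spectrum if you can. For two-tetrad constructs, peaks that survive overnight in D2O suggest the buried tetrads of a multimer. Keep any clean dimers too, as they often crystallise well. Finally, 30 nmol is only 30 µL at 1 mM, so allow for reordering the winners.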